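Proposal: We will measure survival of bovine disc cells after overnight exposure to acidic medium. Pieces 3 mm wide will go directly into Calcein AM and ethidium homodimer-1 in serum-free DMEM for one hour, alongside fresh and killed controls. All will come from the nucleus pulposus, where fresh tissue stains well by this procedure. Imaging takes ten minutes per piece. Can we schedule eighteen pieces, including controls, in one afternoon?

Review: Serum esterases can cleave Calcein AM prematurely, but your staining medium contains no serum. I also considered the reliance on diffusion through undigested matrix, which can make buried targets seem absent. Gold-linked antibodies, for instance, label kidney basement membrane sparsely, probably because they cannot get in. In discs, calcein can similarly miss living outer annulus cells while ethidium stains the dead, so healthy tissue appears almost wholly dead unless treated with collagenase.

That failure requires tissue in which known live cells go unstained. You are sampling only nucleus, and your fresh tissue stains well, so digestion is unnecessary and needs no place in the timetable.

One hour of staining and three of imaging will fit, with a little extra for washes. Start pieces ten minutes apart, intersperse the treatment groups, and stain directly as proposed, imaging each immediately after washing.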